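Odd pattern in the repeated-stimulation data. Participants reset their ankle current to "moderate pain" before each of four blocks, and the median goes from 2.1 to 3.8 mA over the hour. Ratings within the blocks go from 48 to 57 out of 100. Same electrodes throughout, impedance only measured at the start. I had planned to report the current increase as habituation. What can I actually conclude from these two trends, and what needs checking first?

You can conclude that participants chose more current over the hour and rated the stimuli as more painful. Habituation is plausible, but I wouldn't report it as established. Perfect compensation would have kept ratings flat, and a roughly 80% increase in current could raise them by nine points even with no change in sensitivity. My best bet is some habituation combined with overshoot, as people grow comfortable and their idea of "moderate" creeps upward. The resetting itself may contribute. Shocks that people control and anticipate probably hurt less than imposed ones, so a self-set current can be too strong within the block, and resetting the same way won't remove that bias. Whether it grows over a session is uncertain.

First check when the ratings rise, by plotting each person's trials with current overlaid. Steps up after each reset suggest overshoot or a shifting criterion, especially if bigger current increases bring bigger steps. Ratings that fall within blocks support habituation. Ratings that climb at a fixed current and drop after each reset suggest short-term sensitisation, which can coexist with slower habituation. Also compare any trials given at similar currents early and late, and confirm that the same people show both trends.

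Next, check delivery. A constant-current stimulator compensates for impedance changes until it reaches its voltage limit, so look for compliance warnings, or test your highest settings across a realistic dummy load with an oscilloscope. Gel hydration and sweat can also change how current spreads through the skin, which one initial impedance reading cannot exclude.

For the next run, give three to five stimuli at the original current before every reset, and record detection threshold, impedance and, if possible, delivered current. Falling reference ratings with stable delivery would be good evidence of habituation. After each reset, check the new current with a few computer-delivered stimuli timed as in the task, and lower it if ratings exceed the target. To locate the change, test a rested site on the other ankle at the start and end. A drop at both sites suggests a general change, while a drop only at the stimulated site suggests a local one.

For now, you could write: "Median self-selected current increased from 2.1 to 3.8 mA, while ratings rose from 48 to 57. Habituation could not be distinguished from effects of self-adjustment or changes in criterion or electrode contact."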